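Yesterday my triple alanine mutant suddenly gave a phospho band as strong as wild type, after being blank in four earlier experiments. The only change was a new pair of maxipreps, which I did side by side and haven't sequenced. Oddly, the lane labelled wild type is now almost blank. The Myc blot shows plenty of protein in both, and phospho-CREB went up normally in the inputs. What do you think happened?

The wild type and mutant were almost certainly swapped, most likely during the side-by-side maxipreps. Both lanes reversed together, while Myc and phospho-CREB show that expression and stimulation worked.

1. The likeliest mix-up is in the cultures, columns or tube labels. Send both maxipreps for sequencing, along with the old preps if you have any. Whole-plasmid sequencing is easiest, or use Sanger reads covering all three sites. If they're reversed, relabel them and any aliquots.
2. If the preps are correct, the samples were probably switched at transfection, IP or loading, or you're viewing the blot flipped. Check the orientation against the ladder now, then rerun any leftover samples. If the reversal persists, repeat the transfection.

If the mutations create or destroy a restriction site, a diagnostic digest will tell you today. You can also transfect old and new preps in parallel, where a swap will make each new prep behave like the opposite old one.

Should the reads look mixed, retransform from verified DNA, pick single colonies and prep again. Check any glycerol stocks made from those cultures too.

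Your four earlier experiments still stand, and yesterday's probably agrees with them, but only count it once sequencing confirms the swap. Hold off using either prep until then, and sequence each new maxiprep before it goes into cells.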